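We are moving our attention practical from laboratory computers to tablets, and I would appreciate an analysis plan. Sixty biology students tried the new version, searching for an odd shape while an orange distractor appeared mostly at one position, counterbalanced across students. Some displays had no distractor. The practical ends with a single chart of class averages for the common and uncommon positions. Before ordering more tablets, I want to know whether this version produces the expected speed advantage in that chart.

Use the standard within-person comparison. For each student, average the correct response times separately for common-position and uncommon-position distractors. Subtract the first from the second, then report the mean difference with its 95% confidence interval and a paired t-test. Check that errors do not rise at the common position. To judge whether future classes will show the effect, use the spread of the differences and a cautious estimate of their mean in a power calculation for your usual class size.

These differences become troublesome when they are treated as personal learning scores and related to something like exam marks. A large score can then reflect strong capture by the distractor, and a few extreme students can make the ranking seem reliable. That use calls for adjustment against capture, measured from the distractor-free displays, and for reliability checks without bivariate outliers.

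Your chart contains only class averages, so nothing depends on who outranks whom. If the mean advantage is clear and your classes are large enough to detect it, the tablet version does its job.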